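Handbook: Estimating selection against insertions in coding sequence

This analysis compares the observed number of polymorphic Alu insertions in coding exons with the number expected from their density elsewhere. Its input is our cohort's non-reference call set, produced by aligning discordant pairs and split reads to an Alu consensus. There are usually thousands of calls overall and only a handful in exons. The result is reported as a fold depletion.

1. Delete all candidates within 200 bp of annotations named 7SLRNA. Reads from 7SL genes and pseudogenes resemble Alu through common descent, and masking Alus alone leaves these srpRNA loci exposed. Few calls will go, but even two false exon hits can badly distort a tiny numerator.
2. Extend reference Alus by one measured fragment length in both directions, and delete calls there that have only paired support. The tails of the library's size distribution generate spurious calls beyond any small buffer. Elsewhere, demand two fragments per flank.
3. Retain calls inside that Alu zone when long split reads anchor them uniquely, because fragment size cannot produce such a junction. Short split reads need validation and possibly a narrow mask.
4. Inspect call density outside both masks, by evidence type, and widen them if it remains elevated. Neither setting has been established as best.
5. Test every remaining coding call by PCR, as the overall error rate says little about this subset.
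6. Calculate observed and expected counts over the same searchable territory, so that masking is not mistaken for selection.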